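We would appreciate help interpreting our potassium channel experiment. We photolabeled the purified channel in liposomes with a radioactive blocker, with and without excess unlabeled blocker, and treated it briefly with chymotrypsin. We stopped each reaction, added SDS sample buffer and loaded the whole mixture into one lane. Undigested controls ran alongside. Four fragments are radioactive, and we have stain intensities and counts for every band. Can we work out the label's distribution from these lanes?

Yes, you can. Shares can be distorted when a digested complex is solubilized and fractionated and only its peak is analyzed, because a labeled domain may detach and end up elsewhere. You loaded each entire reaction, so there was no separation in which that could happen. Go ahead with the ordinary band analysis.

1. Identify the four radioactive fragments by N-terminal sequencing or mass spectrometry. Identify the main unlabeled fragments too, since they will help set boundaries.

2. Subtract local background from your measurements, confirm that the signals are within the linear range, and adjust for any difference in starting protein between lanes.

3. For each band, subtract the counts with unlabeled blocker from the counts without it. Divide this competable signal by the sum over all channel bands, including any uncut subunit, to obtain its share of the recovered specific label.

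4. If you also want labeling per unit protein mass, divide counts by stain intensity in each condition and subtract the competed ratio from the uncompeted one. Report this separately, since a scarce fragment can be intensely labeled while holding little of the total.

5. Compare the summed competable counts with those in the undigested control. This is the routine recovery check, as very small peptides can run off a gel or wash out during staining. State the recovery beside your shares.

6. Place the fragments on the channel sequence. Group each precursor with its products, because four bands could represent fewer than four regions. Overlapping unlabeled fragments narrow the candidate stretch, although any end inferred from gel mobility remains approximate.

Present the result as the distribution of covalently attached blocker. Crosslinking efficiency differs between contacts, so the percentages do not measure affinity or count binding sites, and regions far apart in the sequence may fold around the same pocket.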